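An electrophysiologist naturally assumes that closing a calcium channel subtracts its share of the calcium. But close N-type channels in certain dendrites and you get more. Their partner potassium channels lose their trigger, the spike broadens, and other calcium channels more than make up the difference.

A metabolism researcher likewise expects methotrexate to expose how folate chemistry restores reducing power in stressed beta cells. With prolonged exposure, that contribution can be hidden, perhaps because a second enzyme is inhibited too. Each subtraction seems to include something nobody meant to change.

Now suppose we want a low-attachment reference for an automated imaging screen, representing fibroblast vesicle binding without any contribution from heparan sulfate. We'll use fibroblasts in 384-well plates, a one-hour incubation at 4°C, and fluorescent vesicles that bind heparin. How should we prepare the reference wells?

If you reach for heparin, you too are treating a blocked system as one that lacks only the target. Heparin is your drug, and its extra effects, possibly on other adhesion proteins, are your broadened spike. The wells will look suitably dim, and you may scale the whole screen to a false baseline.

Wells that really lack heparan sulfate could be your brightest. It can act as a barrier, and removing it from fibroblasts or their vesicles can multiply binding by two to two and a half. Laboratories don't all agree, so pilot this first. Digest each surface separately with heparinases I and III, confirm removal, and compare with mocks. Set the imager on digested wells, covering 0.1 to 5 times control linearly. If binding rises, use those wells as a high reference.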